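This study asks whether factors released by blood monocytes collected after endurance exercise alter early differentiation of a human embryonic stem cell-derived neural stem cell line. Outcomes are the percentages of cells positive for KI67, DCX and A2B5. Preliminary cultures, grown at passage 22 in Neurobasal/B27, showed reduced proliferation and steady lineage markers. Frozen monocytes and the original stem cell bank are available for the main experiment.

The primary analysis will use cells below passage 10 in KnockOut DMEM/F-12 with 2% B27. Simply enlarging the preliminary experiment could reproduce a false negative, because Neurobasal/B27 can mask differentiation despite reduced proliferation, and long expansion can eliminate the A2B5 response.

1. Recipient media. Every conditioned batch will also be tested in Neurobasal/B27 on the same cells. We will judge each base by replicate variability and its response to a known differentiation inducer.

2. Recipient cells. We will return to the original bank and retain the older culture only as a comparison. Stemness markers and neurosphere formation will not substitute for the passage limit.

3. Conditioning. Monocytes will be held at one million per millilitre for 48 hours in serum-free StemPro neural medium, and viability will be recorded. We will avoid Neurobasal/B27 here because it reduces monocyte survival, and RPMI with 10% serum because it suppresses differentiation by itself.

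4. Exposure. Cultures will receive 5%, 12.5% or 25% conditioned medium for eight days. Each dose will be paired with the same proportion of medium incubated without monocytes.

5. Model. For each marker we will fit `percent positive ~ conditioning × basal medium × dose + (1 | experiment) + (1 | donor)`. Analyses including the older culture will add conditioning × passage. We will report interactions and treatment effects within each base, since similar average staining can conceal different responsiveness.

6. Interpretation. A rise confined to one base, supported by the interaction, will be reported as medium-dependent. We will conclude that only proliferation is detectably affected if lineage markers remain unchanged in low-passage cells across media with working positive controls. The preliminary result will be labelled with its medium and passage as possibly masked.

These choices rest on exploratory evidence from one line and healthy donors, so our comparison also checks their suitability. We will make no claims about terminal differentiation or effects in vivo.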